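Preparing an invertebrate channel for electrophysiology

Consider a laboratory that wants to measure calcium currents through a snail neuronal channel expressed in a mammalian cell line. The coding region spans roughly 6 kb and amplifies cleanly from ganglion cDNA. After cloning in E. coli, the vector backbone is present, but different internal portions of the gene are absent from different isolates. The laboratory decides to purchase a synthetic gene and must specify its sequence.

Such isolates can arise when a plasmid rearranges during growth and bacteria carrying the shortened form outcompete the rest. Repeats and cryptic promoters are possible causes. Conventional codon optimization is an unreliable remedy, since software that pursues expression can retain these features or introduce others.

The design should instead maximize nucleotide difference from the natural gene while preserving every amino acid. Obtain the reference by sequencing uncloned PCR products. Assign each residue the synonymous codon that differs most from the natural one, and use any failed construct to break ties, choosing the codon less like it. Eliminate new repeats, promoter-like motifs, extreme GC content and strings of rare codons. Calculate identity as matching bases divided by coding length, and favor the lowest workable value, as no threshold is established. Confirm the translation and request synthesis without further optimization.

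This strategy derives from limited work on frog sodium channels and may not transfer to calcium channels. Verify it by digestion and complete sequencing, including after regrowth, and assess currents against mock transfections.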